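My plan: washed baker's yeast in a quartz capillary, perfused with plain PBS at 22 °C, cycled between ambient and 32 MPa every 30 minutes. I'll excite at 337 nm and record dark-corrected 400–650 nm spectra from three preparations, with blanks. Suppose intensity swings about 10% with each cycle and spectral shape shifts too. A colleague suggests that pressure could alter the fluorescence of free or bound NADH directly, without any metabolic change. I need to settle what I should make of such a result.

Let's start with what NADH fluorimetry assumes. It grew up on mitochondria, tissues and yeast at ambient pressure, and it relies on active metabolism and a fluorophore whose brightness is otherwise steady. Our yeast have no supplied fuel, but they retain glycogen and trehalose and respire on those reserves for hours. We therefore have a redox balance to perturb, albeit a starved one.

Now we can size up the direct effect. Multiplying 32 MPa by a rough volume change of 5 mL/mol for NADH folding gives 160 J/mol, against an RT of about 2,450. That shifts the equilibrium constant by 7% and the populations by under two percentage points. Water compresses by about 1.4%, and compression heating is at most roughly half a degree, quickly lost from a capillary. These are effects of a percent or two, and protein unfolding generally needs hundreds of megapascals.

Binding is our colleague's best case, because bound NADH is brighter and bluer. A volume change of roughly 20 mL/mol would alter affinity by 30%, moving a half-occupied site by about six points. But nearly saturated sites barely move, and different proteins need not shift in the same direction. To explain the entire swing, we would need much of the pool to be sensitively poised and responding together. That is possible but less likely than a redox shift, since tens of megapascals already affect yeast membrane transport and intracellular pH, and small imbalances between NADH production and oxidation accumulate.

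So we should read the result as most likely a reversible metabolic response of starved yeast, with a smaller direct contribution. We shouldn't translate it into 10% more or less NADH, since binding, NADPH and flavins also shape this spectrum. To put a number on the direct part, we can cycle free and enzyme-bound NADH in the same capillary. We expect small, immediate steps there, against a larger response developing over seconds to minutes in the cells.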